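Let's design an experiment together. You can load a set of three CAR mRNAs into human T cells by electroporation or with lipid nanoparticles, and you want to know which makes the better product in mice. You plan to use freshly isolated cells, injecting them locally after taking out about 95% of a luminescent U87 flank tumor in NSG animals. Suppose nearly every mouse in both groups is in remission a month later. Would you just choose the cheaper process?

You could get that result even if neither process delivered any mRNA. In this model, unexpanded human T cells clear most or all tumors without a CAR, and they needn't have been electroporated to do it. Why? Perhaps it's the very high local ratio of T cells to tumor, or perhaps they recognize mismatched HLA. The cause is unknown.

So we redesign. Take one donor's cells, activate and expand them for about five days, and deliver the mRNA by each route the day before injection. Prepare mock and irrelevant-CAR controls alongside. Expansion gets you only partway, because about half of those controls will still clear their tumors.

What really separates the groups is when you look. Start by dosing on the day of surgery and again on day 5. Expanded cells expressing three tumor-targeting mRNA CARs shrink tumors over days 2–8, and controls only begin regressing around day 8. Image several times in that stretch and compare log bioluminescence with the matched controls.

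Then keep watching for relapses and late responders. Choose your process on its early advantage over mock cells and on how well that advantage lasts.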